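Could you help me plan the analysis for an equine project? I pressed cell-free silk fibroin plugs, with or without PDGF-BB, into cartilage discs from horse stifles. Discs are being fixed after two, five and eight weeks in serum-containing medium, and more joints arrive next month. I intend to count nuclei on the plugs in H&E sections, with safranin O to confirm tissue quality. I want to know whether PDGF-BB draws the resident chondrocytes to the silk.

Score the cartilage surface in every section where you count cells. Over weeks in culture, cartilage can shed its thin covering, the lamina splendens, and the loosened matrix seems to let chondrocytes escape onto implants. Deteriorating discs could therefore win your comparison, while a treatment that preserves them could lose.

1. Fix some of next month's discs immediately to establish preparation damage. Section everything vertically through the articular surface, and code the slides for blind reading.

2. Rate the entire surface as 0 if smooth, 1 if the lamina splendens is missing, 2 for moderate superficial erosion, or 3 if the surface is completely gone. Safranin O and collagen II staining can remain strong during delamination, so neither replaces this rating.

3. On that same section, score plug cells as 0 for none, 1 for one to four, 2 for five to nineteen, or 3 for a confluent layer. Retain raw counts for cases between categories, and note outgrowth over the cartilage.

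4. Tally cells inside the silk separately. Chondrocytes measure about 10–20 µm, so much smaller pores will probably leave the center empty regardless of treatment.

5. Reduce each disc to one value per measure, and plot erosion and colonization by group and week. Compare counts at similar erosion and culture time. Also give the unadjusted result, since PDGF-BB might itself alter erosion. Barely overlapping grades leave attraction and release inseparable.

6. Look for peeling and emerging cells by scanning electron microscopy. Before claiming repair, stain for collagen I, since escaped cells can turn fibroblast-like.

Extra cells with equal or less erosion support recruitment, although division could contribute. Extra cells with worse erosion suggest release. Fewer cells beside smoother cartilage suggest protection and leave attraction possible.

This link is an association that varies between labs, and the matched comparison is unvalidated. Check whether counts follow erosion across several of your horses.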